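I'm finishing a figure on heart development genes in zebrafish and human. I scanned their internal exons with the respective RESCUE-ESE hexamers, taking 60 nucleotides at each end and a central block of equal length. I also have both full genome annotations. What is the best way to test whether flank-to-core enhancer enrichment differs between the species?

Check the hexamers before choosing a statistic. The zebrafish set is largely C-rich and A-poor and favours amino acids that are depleted near junctions, so it will probably shrink or reverse your enrichment. Confirm each set's composition. Across each genome, fit amino acid frequency against junction distance, then rank-correlate the slopes with how over-represented each amino acid's codons are in the set. A positive value is the warning sign. If the species' slopes agree, retest the human and shared hexamers likewise and rescan both species with each. Distrust any difference that changes with the set.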